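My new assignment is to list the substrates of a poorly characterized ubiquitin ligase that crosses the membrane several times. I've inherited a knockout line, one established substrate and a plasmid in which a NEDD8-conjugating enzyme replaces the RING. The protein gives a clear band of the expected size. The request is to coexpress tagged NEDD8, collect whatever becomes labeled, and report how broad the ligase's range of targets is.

A rushed report could say that this ligase has few substrates when my fusion simply cannot label them. That clear band shows only expression. Keeping the membrane region and native layout can leave a fusion nearly inactive, while a short cytosolic piece may label even membrane-anchored proteins.

I'll therefore make two more RING-free UBE2M fusions. One gets the smallest cytosolic domain likely to bind substrates or ubiquitin chains, and the other extends through the adjacent binding region. Domains annotated only as binding ubiquitination machinery stay on my list.

I'll compare all three with the unfused ligase in knockout cells expressing His-biotin-NEDD8. Only those that increase total conjugates and modify the established substrate go on to nickel and streptavidin purification and mass spectrometry. Ideally I'll screen two, with unfused UBE2M and binding-defective controls, then verify binding and ubiquitination using the intact ligase.

The precedent is just one ligase, AMFR, so my pilot could rank them differently. If I use fragments, my report must say that substrates recognized within the bilayer may be missing.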